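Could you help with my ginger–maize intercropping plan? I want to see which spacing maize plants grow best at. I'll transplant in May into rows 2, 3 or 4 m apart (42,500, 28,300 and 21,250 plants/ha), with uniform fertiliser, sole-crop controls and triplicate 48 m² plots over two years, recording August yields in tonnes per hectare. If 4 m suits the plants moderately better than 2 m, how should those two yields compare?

Yield per hectare is yield per plant multiplied by plants per hectare, and your treatments change both. Going from 2 m to 4 m rows halves the stand, from 42,500 to 21,250 plants/ha. Each plant at 4 m would therefore have to produce twice as much just to draw level, which is far beyond a moderate benefit.

As a rough illustration, suppose plants give 150 g of grain each at 2 m and 25% more, about 188 g, at 4 m. The plots would yield about 6.4 and 4.0 t/ha respectively. Ranking those figures would point you to the spacing at which individual plants did worse. Replication, uniform fertiliser and a second year would only make that ranking more consistent, and sole-crop controls would not remove the difference in plant numbers between the two spacings.

To find where the plants grow best, count the plants actually harvested in each plot, excluding borders, and calculate grain yield per plant. Dry biomass from a sample of plants would be a useful addition. Keep tonnes per hectare, alongside the ginger yield, for the separate question of which layout uses the land best.

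Expect the 2 m rows to give clearly more maize per hectare, with the 4 m rows yielding roughly 55–70% as much, even though the plants at 4 m are growing better.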